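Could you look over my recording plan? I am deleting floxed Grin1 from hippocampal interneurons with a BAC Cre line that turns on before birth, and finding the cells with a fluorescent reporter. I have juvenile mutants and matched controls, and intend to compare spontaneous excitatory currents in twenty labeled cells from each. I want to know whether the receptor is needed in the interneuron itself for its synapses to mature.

Add a test of receptor function to every recording. Embryonic Cre can switch on a reporter yet leave NMDA responses intact. Among neurogliaform cells labeled by Htr3A-Cre, expect roughly one in four to be functionally null and half to remain in the control range, with no gain by three weeks of age. The identical allele is almost fully effective under Nkx2.1-Cre. These estimates are provisional, so pilot your own cross.

1. Block GABA receptors and collect your spontaneous events. Measure evoked AMPA current at −70 mV, block it, and measure NMDA current at +50 mV using the same stimulus. Verify a subset with AP5.
2. Calculate NMDA/AMPA, checking that low values reflect small NMDA currents.
3. Call cells affected if they fall below the minimum for controls of the same age and lineage. Analyze them separately unless loss proves uniform.
4. Divide twenty by the affected fraction to set your recording target.
5. Compare affected cells with escapers and unlabeled cells of that type in mutant slices. If only affected cells differ from wild type, the requirement is probably cell autonomous. A shared change suggests the network.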